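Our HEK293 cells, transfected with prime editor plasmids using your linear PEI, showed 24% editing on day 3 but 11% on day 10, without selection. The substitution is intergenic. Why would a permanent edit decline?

Most likely the edit is stable and the edited cells are being outgrown. They took up the most plasmid and PEI, so they probably divide more slowly or die, even with a neutral edit. Falling just over one doubling behind would explain your drop. Day 3 sequencing can also count intermediates with only one edited strand, some of which are repaired back to wild type.

- Recheck around day 14 to 17. A plateau fits these transient effects. If the fall continues, test for a fitness cost by mixing recovered edited clones 1:1 with parental cells for twelve days. A steady ratio points to delivery rather than the edit.
- Next time, enrich transfected cells by sorting on a cotransfected fluorescent marker at 48 to 72 hours.
- If cells looked stressed, halve both DNA and PEI, and change the medium the next morning. A gentler reagent can also reduce the loss. Compare conditions at day 10 or later.

Freeze some of the current pool now. At 11%, screening 50 clones should yield several edited ones, probably mostly heterozygous.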